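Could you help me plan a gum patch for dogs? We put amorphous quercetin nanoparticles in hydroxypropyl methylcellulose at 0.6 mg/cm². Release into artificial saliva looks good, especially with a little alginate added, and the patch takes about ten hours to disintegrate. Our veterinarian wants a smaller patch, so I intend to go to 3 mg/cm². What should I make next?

Cast both loadings now, plus a high-load version in hydroxypropyl starch, and compare milligrams released per cm² and disintegration times. Your stronger patch could deliver less drug than the present one, probably because quickly dissolving particles cause precipitation inside a lingering gel. Even unchanged delivery is therefore an unsafe assumption. If released mass drops, pursue the faster-disintegrating matrix. Do not rely on alginate's benefit at low loading or spend weeks swapping plasticizers. The evidence comes from a different drug, so let this comparison decide for quercetin.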